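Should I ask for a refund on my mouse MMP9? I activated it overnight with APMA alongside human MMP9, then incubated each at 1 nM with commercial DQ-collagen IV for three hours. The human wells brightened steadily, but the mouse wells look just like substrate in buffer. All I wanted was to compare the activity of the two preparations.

Your substrate is human collagen IV, which active mouse MMP9 reportedly does not detectably digest at 1 nM. The evidence is limited, so test your vial before returning it. Give both enzymes 25 µg/ml DQ-gelatin for 30 minutes, starting at 1 nM mouse and 0.25 nM human. If the mouse wells brighten, that enzyme works, and your human wells have already shown that the collagen is usable. Make the comparison on gelatin, dividing each blank-subtracted slope by enzyme concentration within the proportional range. Suspect activation or quality if gelatin also stays flat.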